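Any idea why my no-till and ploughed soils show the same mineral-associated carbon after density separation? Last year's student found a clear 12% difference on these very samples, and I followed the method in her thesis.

My best bet is that you dispersed the soils differently, since the same sonicator setting can deliver quite different energy. No-till soil often holds more debris inside aggregates, so gentler dispersion leaves it in the heavy fraction and creates a difference that stronger dispersion removes. Either of you could be right.

I'd check these in order:

1. Compare calculations, as this is quickest. Carbon per kilogram of fraction differs from carbon per kilogram of soil or a stock per hectare. Check the depths and replicate scatter too, since 12% can disappear in noise.
2. Compare light-fraction yields with hers. If you recovered more occluded carbon, especially from no-till, dispersion is the likely cause. Calibrate the probe by heating your separation liquid, and match her volume and probe depth.
3. Weigh a known volume of your liquid. Denser liquid floats off more carbon, so adjust it to within 0.02 g/mL of hers.
4. Check recoveries. Mass below about 95% or cloudy rinses suggest lost clay, which calls for longer spins. Ask how many times she washed the heavy fraction, too. Washing out a sodium-based liquid can also dissolve carbon, possibly more from the richer soil, narrowing the gap. Test this with unwashed replicates, using their salt-inclusive mass.

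If she left any heavy fractions, run them alongside yours and both bulk soils to expose an analytical problem or sample mix-up. Otherwise, fractionate both soils in triplicate at half and full energy. If the gap appears only at the lower energy, it probably reflects occluded debris. Dry storage for a year is unlikely to explain it.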